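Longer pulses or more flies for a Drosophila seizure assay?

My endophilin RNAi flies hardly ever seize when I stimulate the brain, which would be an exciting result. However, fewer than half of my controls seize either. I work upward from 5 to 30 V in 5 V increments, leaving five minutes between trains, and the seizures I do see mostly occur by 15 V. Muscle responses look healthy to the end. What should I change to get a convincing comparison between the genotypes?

Change the starting voltage before either of those. Unsuccessful trains appear able to make a fly harder to seize, even after five minutes of rest. If that happens more strongly in your RNAi line, it will look resistant without having a higher initial threshold, and adding flies will only make the misleading result more precise.

Pilot a 20 V start on unstimulated animals, since that is comfortably above where your responders go. Then randomly allocate each genotype to two arms, one receiving 5, 10, 15, 20, 25 and 30 V and the other receiving 20, 25 and 30 V. In both, use 2 s trains of 0.1 ms pulses at 200 Hz, five minutes apart, and stop once the fly seizes. Keep checking giant fiber responses with single pulses to identify dead preparations.

Your main outcome is the share of flies that seize. Test RNAi against control within each arm with Fisher's exact test. Give first-seizure voltages separately for low-start responders, acknowledging that they are a selected group. A seizure on the opening 20 V train only places the threshold at or below 20 V.

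To measure how much the schedule matters, use the seizing fractions to compute D = (RNAi − control, low start) − (RNAi − control, high start). The standard error is about √Σ[p(1−p)/n], summing over the four groups with fraction p and size n. At twenty flies each, the 95% interval spans roughly 40 percentage points either way, so a nonsignificant D does not establish agreement.

Fixed thresholds would give each genotype the same share by 30 V in both arms. Verify that before treating non-responders as censored. Resistance in both arms supports your interpretation, while resistance only in the longer arm suggests stimulation history. A high-start group left mounted for 15 extra minutes checks whether elapsed time explains it instead.

This effect rests on limited work, its mechanism is untested, and some strains show little of it, so judge by your own two arms.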